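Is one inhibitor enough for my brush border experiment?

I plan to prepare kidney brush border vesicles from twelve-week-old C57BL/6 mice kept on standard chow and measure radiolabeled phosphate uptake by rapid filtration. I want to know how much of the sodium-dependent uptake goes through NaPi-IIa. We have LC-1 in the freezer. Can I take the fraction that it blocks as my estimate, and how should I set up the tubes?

Yes, LC-1 alone will do for this experiment.

The time to worry is when other SLC34 transporters could be carrying phosphate, because LC-1 blocks NaPi-IIb and NaPi-IIc along with NaPi-IIa. In human kidney vesicles, it removes roughly 20–40 percentage points more sodium-dependent uptake than the NaPi-IIa-selective compound BAY-767, so it likely overstates NaPi-IIa there. Your vesicles will come from normally fed C57BL/6 mice. NaPi-IIb/c contributes almost nothing in that material, and the two compounds give nearly the same answer.

Set it up as follows.

1. Divide each preparation into two portions. Give one 100 µM LC-1, which is its solubility limit, and give the other vehicle. Keep DMSO at 1% in both.

2. For each portion, prepare replicate tubes of uptake medium containing 125 mM NaCl and matching tubes containing 125 mM KCl instead. Use the same labeled phosphate concentration throughout, and maintain the inhibitor and DMSO concentrations during uptake.

3. Add equal amounts of vesicle protein and allow 10 seconds of uptake at 25°C and pH 7.4. Stop with ice-cold solution, filter, wash and count.

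4. Subtract the KCl value from the NaCl value for each treatment. This step matters because the raw counts include binding and sodium-independent uptake, which would distort your percentage.

5. Call the corrected vehicle value V and the corrected LC-1 value L. Calculate the inhibited percentage as 100 × (V − L)/V for each independent preparation, and then summarize across preparations.

6. If LC-1 blocks nothing, check the stock and confirm that the vesicles show clear sodium-dependent uptake before repeating the run.

Go ahead with the compound you have, and report the LC-1-sensitive percentage as your estimate of NaPi-IIa's share.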